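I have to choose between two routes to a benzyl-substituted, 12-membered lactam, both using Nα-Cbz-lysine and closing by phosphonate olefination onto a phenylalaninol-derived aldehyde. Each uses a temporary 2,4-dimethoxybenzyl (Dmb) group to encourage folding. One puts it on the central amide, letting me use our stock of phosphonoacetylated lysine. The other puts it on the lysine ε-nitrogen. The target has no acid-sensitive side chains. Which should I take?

Removing Dmb in warm TFA is the obvious concern, but there is no fragile side chain to damage. The routes really differ in how near the added bulk comes to the electrophile. A conformational aid pays off only while the reacting atoms remain reachable.

The central nitrogen is just one carbon from my aldehyde group. Dmb there can leave me with no macrocycle at all, probably because the phosphonate anion cannot get past it. The convenient route would waste the very stock that recommends it.

I'll take the ε-route, which gives around 80% at closure. Dmb must go on before the phosphonoacetyl group, so I'll start afresh with Nα-Cbz-lysine, 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight. I'll acylate that product with diethylphosphonoacetyl imidazolide (2 equivalents), then attach phenylalaninol with its nitrogen unalkylated.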